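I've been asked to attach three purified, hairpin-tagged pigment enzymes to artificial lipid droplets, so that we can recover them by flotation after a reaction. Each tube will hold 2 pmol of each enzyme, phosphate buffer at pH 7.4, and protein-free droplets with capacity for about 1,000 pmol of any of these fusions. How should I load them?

Three proteins will share one surface, and sharing can leave somebody short. Extra cystine transporter in engineered cells underperforms, probably because other transporters claim the partner it needs. On yeast droplets, several anchored enzymes can likewise yield less than the best one alone, though labs differ and each pathway needs checking.

But displacement requires space to be scarce. My total is 6 pmol against room for 1,000, so over 99% of the capacity stays free even if everything binds. No enzyme can deny another a place.

I'll load them together in the ordinary way: mix all three with the droplets, let them bind, run the reaction and float the droplets off.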